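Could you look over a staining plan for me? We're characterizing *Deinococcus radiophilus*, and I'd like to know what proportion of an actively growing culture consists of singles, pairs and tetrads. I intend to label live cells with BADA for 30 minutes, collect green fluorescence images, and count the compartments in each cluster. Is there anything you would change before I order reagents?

Order Nile Red as well. In live, exponential *D. radiodurans*, that pulse can leave septa dark, so sisters look like one cell. This isn't established for your species, but it is worth checking.

Start with 15 µM Nile Red during the last 15 minutes, rinse, and count from the red membranes. Give half the culture Nile Red alone, and choose settings where it shows no green septa. In unselected double-stained cells, mark closing and completed septa in green before consulting red. Keep both dyes unless green finds every one.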